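Standard laboratory materials often carry functions unrelated to their purpose, whose effects are mistaken for findings. The yeast plasmid pESC-LEU, for example, has a transfer RNA gene beside its selection marker. This reportedly hinders insertion of a light-activated cross-linker into proteins, possibly by misreading the chosen codon, so partners that touch may seem not to.

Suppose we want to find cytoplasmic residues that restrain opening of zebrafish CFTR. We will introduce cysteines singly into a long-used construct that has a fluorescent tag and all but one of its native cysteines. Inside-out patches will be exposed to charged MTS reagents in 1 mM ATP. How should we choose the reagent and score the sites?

Here too, every sample is built on inherited material untested in the assay, and will share whatever that material does. The construct corresponds to the plasmid, and its cysteines to the overlooked gene. That gene can simply be inactivated, whereas we would not know which cysteines to remove, and a cysteine-free channel would need its own validation.

Human C832A-CFTR suggests what to look for. Probably through native cysteines, 50 µM MTSES can inhibit it strongly and irreversibly, while MTSET can nearly triple its current, making irrelevant sites look responsive. The evidence across laboratories is mixed, and the fish channel may differ.

Begin, therefore, by applying each reagent at 50 µM to separate patches of the parent, followed by washout. Reject any reagent that strongly inhibits it. With an acceptable one, treat all mutants identically, and score only fold increases significantly greater than the parent's.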